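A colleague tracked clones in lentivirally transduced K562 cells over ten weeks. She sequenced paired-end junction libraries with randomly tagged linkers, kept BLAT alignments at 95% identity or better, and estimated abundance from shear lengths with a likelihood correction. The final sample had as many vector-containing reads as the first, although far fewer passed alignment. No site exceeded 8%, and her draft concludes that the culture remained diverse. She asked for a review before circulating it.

The late fall in accepted reads is the clue. An expanding clone whose flank differs from the reference could be failing the identity cutoff almost completely. Realign with BWA-MEM without that cutoff, filter on mapping quality and intact junctions, and see whether the rejected reads gather at one site. Test the settings on clones of known copy number, checking that every expected site appears.

Then calculate each site's share of distinct linker tags, and compare it with its read share. Shear lengths understate dominant clones even after correction. The diversity claim should wait for both checks.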